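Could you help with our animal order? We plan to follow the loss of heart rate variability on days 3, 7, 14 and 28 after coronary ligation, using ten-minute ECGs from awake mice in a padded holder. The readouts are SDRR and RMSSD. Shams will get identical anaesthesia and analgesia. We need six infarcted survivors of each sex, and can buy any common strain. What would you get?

Drug effects on the ECG would be most people's first concern, but your identically treated shams cover those.

I'd think harder about where the measurement starts. Whenever the outcome is a loss, the largest effect you can see is the distance between the healthy value and the lowest value the system reaches. Here, strain and restraint together set that distance. C57BL/6, the habitual purchase, has very little variability in a holder, probably because sympathetic activity dominates. Even a large infarct may barely lower either readout, and you'd wrongly report intact autonomic control.

I'd get C57BL/6 × 129 F1 hybrids, such as B6129SF1/J, aged three to six months. Such hybrids can have three to four times the baseline variability, and lose 60–80% of it after infarction. The evidence is narrow and other labs' results are mixed, so first record a few beside some C57BL/6 mice in your holder, after your usual acclimatisation. Look for a severalfold gap, and check from the spread that twelve survivors could reveal a more modest fall.

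Expect to lose about half after ligation. At 2.5 males or two females per survivor, that means 15 males and 12 females, plus your shams.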